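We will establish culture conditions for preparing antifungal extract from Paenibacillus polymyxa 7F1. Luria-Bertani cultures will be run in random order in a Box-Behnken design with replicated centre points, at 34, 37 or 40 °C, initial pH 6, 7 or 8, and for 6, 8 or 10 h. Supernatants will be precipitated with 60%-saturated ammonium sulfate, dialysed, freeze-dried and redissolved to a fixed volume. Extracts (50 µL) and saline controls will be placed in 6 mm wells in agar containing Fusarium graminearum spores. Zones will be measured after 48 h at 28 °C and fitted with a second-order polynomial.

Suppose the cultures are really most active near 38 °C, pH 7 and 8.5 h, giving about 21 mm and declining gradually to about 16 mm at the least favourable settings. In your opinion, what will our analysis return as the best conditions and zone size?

Your analysis should return an optimum close to 38 °C, pH 7 and 8.5 h, with a predicted zone of about 21 mm.

The true peak lies inside all three ranges and near the centre point of 37 °C, pH 7 and 8 h, which is the condition you replicate. Three levels per factor let the model estimate curvature, and the 5 mm decline is large compared with a typical reading error of roughly 0.5 to 1 mm.

Could a quadratic misrepresent the response and predict a zone that real cultures would not give? That would take a narrow spike, a cliff or an optimum beyond the tested region. Here the response is a single gentle hill, which a quadratic approximates well, and the centre replicates anchor its height almost at the summit. Any error from the model's shape should be comparable to the assay scatter or smaller.

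Expect negative squared terms for all three factors and a fairly broad top, with neighbouring settings giving nearly the same inhibition.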